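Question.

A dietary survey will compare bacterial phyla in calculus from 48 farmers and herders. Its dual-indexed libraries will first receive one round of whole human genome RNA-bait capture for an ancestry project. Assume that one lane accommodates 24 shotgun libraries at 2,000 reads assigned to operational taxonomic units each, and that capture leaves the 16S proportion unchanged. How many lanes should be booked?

Model answer.

The booking depends on usable output, but the figure said to be unchanged describes an intermediate stage. After a change of method, the supply of candidates can stay constant while their acceptance rate moves. Here the candidates are apparent 16S reads, and acceptance means taxonomic assignment. Two lanes would probably deliver only about 1,000 assigned reads per person, forcing a shallower analysis or another run.

Provisionally book four. Human genome capture can approximately halve 16S assignment in calculus, an unexplained loss that nevertheless leaves phylum profiles similar. Before confirming, sequence several libraries with and without capture, process them identically, and divide the captured assignment rate by the shotgun rate. Use that ratio in place of 0.5, and check duplication, since extra lanes add little if they mostly reread the same molecules.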